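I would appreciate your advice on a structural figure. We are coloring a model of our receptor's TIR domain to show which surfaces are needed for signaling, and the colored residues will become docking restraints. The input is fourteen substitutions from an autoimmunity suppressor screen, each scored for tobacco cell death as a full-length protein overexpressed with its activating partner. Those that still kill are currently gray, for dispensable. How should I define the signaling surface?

Retest before drawing it, because overexpressed pairs can conceal defects and your gray residues may belong to that surface. Put every substitution into a TIR fragment whose wild-type version kills tobacco cells unaided. Express each alone, beside wild-type and GFP controls, and score around day three. Immunoblot fragments and full-length proteins before collapse. Color a residue if its substitution reproducibly weakens death in either format despite normal accumulation. Give fragment-only defects their own shade until crosses confirm them, since their importance in whole plants is less certain.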